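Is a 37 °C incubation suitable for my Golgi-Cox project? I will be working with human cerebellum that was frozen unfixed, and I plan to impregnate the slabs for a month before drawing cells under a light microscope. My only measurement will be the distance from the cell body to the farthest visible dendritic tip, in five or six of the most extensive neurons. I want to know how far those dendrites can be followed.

Yes, your incubation suits that measurement.

Warmth is a problem in this kind of tissue when someone needs to count neurons or spines. Over a month, room temperature brings out only about a quarter of the neurons that ice water does, and at 37 °C spines scarcely appear. A few long dendrites can then give a false impression that everything has filled. People who need those counts should impregnate in ice water for 30 days.

You, however, want the farthest tips of five or six cells. Unstained neighbors and missing spines do not enter that measurement, and those few long dendrites are exactly what you are after. Maximum visible reach is roughly 30% shorter near freezing than at 37 °C, so chilling the jar would take away part of the thing you hope to trace.

Keep the slabs in the dark, renew the solution on your normal schedule, and handle it as toxic. Choose cells whose dendrites stay within the section, and report the distances as visible reach. Go ahead with the month at 37 °C.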